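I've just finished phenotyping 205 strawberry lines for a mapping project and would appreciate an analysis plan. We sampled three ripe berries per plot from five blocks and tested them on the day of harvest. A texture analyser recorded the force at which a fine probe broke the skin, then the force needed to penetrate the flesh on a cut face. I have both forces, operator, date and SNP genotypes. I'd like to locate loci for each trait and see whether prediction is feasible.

Your force measurements are suitable for a standard analysis. The setup that calls for caution is non-destructive compression, which gives one number for an intact berry and can lose genetic signal, perhaps by mixing tissues with size and turgor. There, trained assessors' separate skin and flesh scores should be the main traits. Your probe broke each tissue in its own test, so you already have that separation and need no scoring panel. Destructive puncture measurements are an established way to map firmness.

1. Plot the distribution of each force. Correct labelling errors and remove failed tests, such as those where a berry slipped.

2. Model skin force and flesh force individually, using force = line + date + operator + block + plot + error. Make line fixed and the remaining factors random. The plot term accounts for berries sampled from the same plot.

3. Assess the random terms by likelihood ratio tests. Block may add little once date is included. Extract adjusted line means and weight them by replication.

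4. Estimate broad-sense heritability from plot values, this time with line random. Use H² = Vg/(Vg + Ve/r), in which Vg is the variance among lines, Ve is the residual variance and r is five for complete data.

5. Filter the SNPs for call rate and minor allele frequency. Scan each trait with a model that accounts for kinship and population structure, and correct for multiple testing. Check linkage among significant markers before counting them as distinct loci.

6. Where a marker appears in both scans, compare the signs of its effects, since an allele that benefits one tissue may weaken the other.

7. Evaluate genomic prediction across roughly 100 random partitions, with 80% of lines for training and 20% for testing. Report the mean correlation between predictions and withheld means.

If the signal is spread over many loci, base selection on the genomic predictions. A second season will show how stable the associations are.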